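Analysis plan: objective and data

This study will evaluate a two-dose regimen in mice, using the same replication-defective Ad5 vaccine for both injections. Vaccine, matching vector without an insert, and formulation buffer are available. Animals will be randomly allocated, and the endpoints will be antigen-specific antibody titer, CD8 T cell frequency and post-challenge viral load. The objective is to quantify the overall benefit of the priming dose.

The conventional control, insert-free vector followed by vaccine, tends to inflate this benefit because previous Ad5 exposure generally suppresses antibody and CD8 responses to encoded antigens.

We will therefore compare vaccine/vaccine (A) primarily with buffer/vaccine (B), retaining empty vector/vaccine (C) and a buffer/buffer challenge baseline. On the log scale, A − B will estimate total benefit, A − C the antigen's contribution, and C − B the vector effect. Because published findings are inconsistent and include antibody enhancement, analysts must check C − B for each endpoint, reporting two-sided tests and confidence intervals.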